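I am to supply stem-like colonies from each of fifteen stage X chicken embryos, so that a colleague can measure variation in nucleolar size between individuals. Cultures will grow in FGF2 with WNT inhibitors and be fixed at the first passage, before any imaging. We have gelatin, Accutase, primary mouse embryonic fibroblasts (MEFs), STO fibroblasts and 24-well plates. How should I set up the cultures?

Light damage is the usual concern in an imaging project, but these cells will already be fixed. My real decision is between two living materials that appear to fill one slot in the recipe. It is tempting to take whichever is more familiar, although belonging to the same class doesn't make cells equally good hosts.

Familiarity would send me to the MEFs. In this medium, most chicken blastoderm cells differentiate on them, and I might get colonies from just one or two individuals. My colleague would have almost nothing to compare.

These two mouse feeders cannot be swapped freely. STO supports colonies from most embryos, an unexplained observation with a narrow evidence base, so I'll try my batch on spares first. I'll give the STO cells two hours in 10 µg/mL mitomycin C, wash them, freeze aliquots and thaw onto 0.1% gelatin a day ahead. Each embryo gets its own well, with IWR-1 and XAV-939 together and 4 ng/mL FGF2, renewed daily. After two to three days I'll passage onto fresh STO. The cultures are short-lived, so any repeat session will need new embryos.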